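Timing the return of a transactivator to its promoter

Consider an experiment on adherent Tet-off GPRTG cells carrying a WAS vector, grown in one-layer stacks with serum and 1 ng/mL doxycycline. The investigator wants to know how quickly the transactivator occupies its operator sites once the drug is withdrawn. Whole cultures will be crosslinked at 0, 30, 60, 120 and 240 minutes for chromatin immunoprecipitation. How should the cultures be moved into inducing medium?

The conventional washout is appropriate. Drain each culture, rinse it with warm doxycycline-free medium, refill, and start the clock. Keep the number and duration of rinses the same throughout, and include a control that is rinsed and refilled with medium still containing the drug.

There is a setting in which these same cells should not be rinsed. When the pool is grown in stacks to supply vector over several days, rinsing reduces the accumulated infectious yield and increases its variability. Daily medium changes induce production well enough by themselves, so a production run calls for simply draining and refilling.

Here, however, the last culture is crosslinked at four hours, and the result is promoter occupancy as a function of time. Vector output on later days has no bearing on that measurement. Residual doxycycline does, because it inhibits the very binding being measured. Carryover could make slow drug removal look like slow binding. The investigator should rinse thoroughly and time every sample from the final refill.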